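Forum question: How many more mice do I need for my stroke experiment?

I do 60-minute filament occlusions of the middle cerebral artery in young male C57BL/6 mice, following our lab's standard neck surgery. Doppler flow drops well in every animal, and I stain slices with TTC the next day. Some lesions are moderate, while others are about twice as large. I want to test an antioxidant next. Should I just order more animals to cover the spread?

Best answer: About half of C57BL/6 mice lack the basilar connection to the posterior cerebral artery, leaving it dependent on carotid flow. Standard surgery closes the common carotid, which can add hippocampal and thalamic infarcts and roughly double the lesion. Extra mice won't remove those.

Leave that carotid open throughout occlusion. Temporarily tie the pterygopalatine artery to limit collateral flow, and use a 1.5 mm filament coating, since longer ones can block the posterior artery's origin. Results differ between labs, so check posterior slices from a pilot before ordering.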